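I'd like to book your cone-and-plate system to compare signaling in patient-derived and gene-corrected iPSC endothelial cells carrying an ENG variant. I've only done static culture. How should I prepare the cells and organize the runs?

Start with a pilot on the corrected line, since iPSC endothelial cells can detach under shear. Differentiate both lines in parallel, confirm comparable CD31 and VE-cadherin purity (ideally above 90%), and measure surface endoglin. Use matched early passages.

Check which dishes fit the device, coat with fibronectin at about 10 µg/mL, and seed around 50,000 cells/cm² to reach confluence within 48 hours. Bring spare dishes. Try 12 dyn/cm², ramping up over several minutes, or more gradually if cells lift.

For signaling, keep cells unstarved in ligand-rich medium (20% serum, or try 1 ng/mL BMP9 if serum-free), then compare static and sheared dishes at 45 minutes and 24 hours for phospho-SMAD1/5. Endoglin loss blunts the acute response when ligand is scarce, but with ample ligand, as in blood, it can leave that response intact and raise signaling by 24 hours. This HUVEC behavior may differ in your lines, so add an acute comparison after about four hours in low serum. For that, pilot BMP9 from 0.01 to 1 ng/mL and choose a submaximal dose to test ligand sensitivity. If your medium contains SB431542, remove it at least a day beforehand, as it alters TGF-beta family signaling. Lyse immediately on ice with phosphatase inhibitors. Also use the 24-hour runs for alignment and KLF2 expression, watching for evaporation.

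Run both genotypes on the same day, alternate their order, and give static controls identical medium changes. Aim for three independent differentiations, with a second clone per genotype if available. I'd request two pilot days, then three or four days per differentiation, depending on how many dishes run at once.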